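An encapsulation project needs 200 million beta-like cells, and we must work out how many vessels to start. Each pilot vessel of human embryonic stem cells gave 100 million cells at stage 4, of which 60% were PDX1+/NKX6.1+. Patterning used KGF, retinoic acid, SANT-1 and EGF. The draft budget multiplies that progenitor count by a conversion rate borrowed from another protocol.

A two-marker stain counts D = A + T, where A is CDX2-negative progenitors and T is progenitors co-expressing intestinal CDX2. Without BMP inhibition, T can dominate and endocrine yield can approach zero while D looks normal. Therefore, stain all three markers together and calculate T/D. If it is high, pilot 50 ng/mL Noggin during stages 2–4.

Even A does not guarantee output, since LDN193189 at stage 2 alone can shrink T without improving differentiation. Induce both the original and modified pilots, then calculate vessels = 200 million ÷ measured C-peptide+/NKX6.1+ cells per vessel for the better one.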